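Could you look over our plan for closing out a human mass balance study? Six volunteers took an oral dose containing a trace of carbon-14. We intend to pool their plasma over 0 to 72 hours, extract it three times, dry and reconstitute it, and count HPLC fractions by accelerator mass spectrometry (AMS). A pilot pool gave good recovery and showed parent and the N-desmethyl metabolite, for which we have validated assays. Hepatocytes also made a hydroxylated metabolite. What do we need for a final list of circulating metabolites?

Analyze freshly thawed, minimally processed plasma by LC-MS before you finalize that list. If your hydroxylated metabolite is an N-hydroxymethyl intermediate, it can lose formaldehyde during workup and become the N-desmethyl compound. The label then appears in a peak you already expect, and recovery stays high. LC-MS of the AMS extract alone would inherit the error.

1. Set aside untouched frozen aliquots now, before any more pooling.

2. List the metabolites from hepatocytes, animals and earlier clinical samples, along with their likely breakdown products. Include the hydroxylated precursor of any circulating glucuronide.

3. Make this experiment your priority. Thaw aliquots spanning 0 to 72 hours, precipitate the protein once in the cold, and skip evaporation. Run them promptly by high-resolution LC-MS beside the fully processed extract. Search for all candidates, including parent plus 15.995 Da and parent minus 14.016 Da, and confirm hits by retention time and fragmentation.

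4. Compare metabolite-to-parent signal ratios. Disappearance with full processing points to an artifact. Test for conversion by spiking a standard or your hepatocyte incubate into blank plasma and preparing it both ways.

5. Divide the validated assay AUC by the radioprofile AUC over the same 72 hours, for both parent and N-desmethyl metabolite. A distinctly lower ratio for the metabolite suggests an inflated radioactive peak. Similar ratios cannot exclude conversion that is small or common to both methods.

6. Report anything found only in fresh aliquots as circulating but unquantified, pending a calibrated, stability-controlled assay. Describe its product's abundance as a possible sum of both.

The evidence for this loss comes from a single drug, so let your own comparison decide whether it applies. Until then, describe the hydroxylated metabolite as "not detected in processed extracts."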